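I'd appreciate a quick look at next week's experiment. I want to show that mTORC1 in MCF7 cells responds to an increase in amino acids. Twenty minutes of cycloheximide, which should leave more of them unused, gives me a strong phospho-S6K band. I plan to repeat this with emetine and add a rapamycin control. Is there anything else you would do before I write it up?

Supply the amino acids yourself and leave translation running. Deprive the cells of them for 50 minutes, then bring them back to normal medium levels with a prewarmed, neutral mix that includes glutamine. Match glucose and any dialyzed serum across wells. Ten minutes later, lyse and compare phospho-T389 over total S6K with starved wells given a mock addition.

Your present band is ambiguous because cycloheximide also lets NPRL2 decay without replacement, potentially weakening GATOR1's inhibition of mTORC1. At a half-life of about 15 minutes, your treatment would remove more than half. That estimate is for overexpressed, tagged NPRL2, so yours may be longer lived, and a causal role in the activation remains unproven. Emetine shares the problem, while rapamycin only confirms that the band depends on mTORC1.

To keep the cycloheximide panel, measure NPRL2 with a knockdown-validated antibody at 0, 5, 10, 15 and 30 minutes, together with amino acids, phosphorylation and vehicle controls. Unless amino acids and phosphorylation both climb before NPRL2 drops, present that panel simply as the effect of inhibiting protein synthesis.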